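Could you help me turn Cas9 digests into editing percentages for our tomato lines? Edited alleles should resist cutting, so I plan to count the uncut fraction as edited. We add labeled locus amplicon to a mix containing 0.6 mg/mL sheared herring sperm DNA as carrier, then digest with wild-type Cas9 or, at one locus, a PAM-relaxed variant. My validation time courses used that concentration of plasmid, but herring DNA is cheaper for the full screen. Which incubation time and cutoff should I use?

Establish that unedited amplicon can be cut nearly to completion in the herring carrier before scoring any plants. Your plasmid validation does not show this, because sheared genomic DNA can inhibit far more at the same mass. Wild-type may reach a plateau quickly with most substrate untouched, and the relaxed enzyme may leave it all apparently intact. An unedited plant would then score as heavily edited.

1. Determine each enzyme's active fraction from the endpoint with equimolar unedited amplicon and no carrier. You may have only half the activity you assume.
2. Test herring DNA and plasmid independently at 0, 0.01, 0.05, 0.2 and 0.6 mg/mL with both enzymes. Keep the low doses, since even a little plasmid can slow relaxed variants roughly tenfold.
3. Combine carrier with 10 nM unedited amplicon, then add 100 nM ribonucleoprotein. Collect points from a few seconds through two hours.
4. Fit cut signal over total signal to Y = A_fast(1 − exp(−k_fast·t)) + A_slow(1 − exp(−k_slow·t)), using one exponential if the slow phase is unclear. Let the amplitudes vary and do not rescale the last point to one. A respectable rate can accompany a very poor yield.
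5. Choose a carrier and dose that allow nearly complete digestion, omitting carrier if necessary, and pick a time well into the plateau. Treat a flat curve as below detection and reduce the carrier first.
6. Verify with a second guide. A gel shift with inactive Cas9 can show whether carrier lowers target occupancy.
7. Estimate the edited fraction as 1 − Y_sample/Y_unedited, using a matched control. Set the cutoff above the scatter of unedited samples, and check it with known mixtures. Edits that remain cuttable will be missed.

The evidence for this effect is narrow, resting on salmon sperm DNA, and its cause is unknown. Your titration will show how large it is with herring DNA.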